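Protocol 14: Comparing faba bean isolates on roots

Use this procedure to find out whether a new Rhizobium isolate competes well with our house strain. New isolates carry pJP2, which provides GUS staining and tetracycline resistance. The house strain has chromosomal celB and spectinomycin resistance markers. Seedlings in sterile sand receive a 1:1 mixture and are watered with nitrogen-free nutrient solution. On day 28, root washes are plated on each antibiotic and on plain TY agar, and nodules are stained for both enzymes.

1. **Check that each isolate keeps pJP2.** Grow it alone without antibiotic for about 20 generations, such as two successive 1:1,000 dilutions grown back to full density. Plate on TY and patch 100 or more colonies onto tetracycline. A sizeable minority of wild isolates shed this vector despite its par genes, even while growing normally.

2. **Always sow single-strain control pots.** On day 28, plate and patch their root washes in the same way, and record the resistant fraction as r. This control matters most, because roots may give a different answer from broth. With separately marked strains, a true tie reads as an index of r, so half retention mimics a twofold defeat. If r is nearly 1, go to step 5.

3. **Identify colonies that resist neither drug.** Take them from the mixture's TY plates and use strain-specific PCR or fingerprinting. Add confirmed cells to the isolate's count. Failure to grow on a patch plate does not itself establish identity.

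4. **If you cannot type them, divide the tetracycline count by r.** Label the result approximate, since it assumes equal retention alone and in company.

5. **Calculate [p/(1−p)]/[p₀/(1−p₀)].** Here p is the isolate's final share and p₀ its starting share, both corrected where necessary. Using odds allows for an uneven inoculum.

6. **Compare with the nodules.** Those with neither stain can be assigned to the isolate, provided the house strain's celB is stable and no other rhizobia have entered. Many nodules but few resistant colonies suggest plasmid loss, though a modest coloniser can also nodulate well. Attribute to loss only as much of a decline as your measurements support.

7. **Re-mark badly affected isolates in the chromosome and repeat.** Validate the new derivative against its parent. Running that comparison with the pJP2 version would leave instability and fitness cost entangled.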